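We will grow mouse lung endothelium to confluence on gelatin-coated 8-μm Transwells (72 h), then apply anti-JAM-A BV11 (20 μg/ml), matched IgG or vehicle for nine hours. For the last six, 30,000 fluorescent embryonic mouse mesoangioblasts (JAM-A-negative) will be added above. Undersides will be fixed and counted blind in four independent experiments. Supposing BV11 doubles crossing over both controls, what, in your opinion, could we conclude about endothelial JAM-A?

Transwell transmigration assays were largely worked out with leukocytes, so it is worth checking what carries over to your cells. The usual method relies on cells that fit through the pores, cross within hours, can be told apart from endothelium, and drop into the lower well for collection. Mesoangioblasts are larger and strongly adherent, so collecting the lower medium would miss most of them. You have allowed for that by using 8-μm pores and counting the underside. Fluorescence distinguishes them from any endothelial cells that creep through, and six hours leaves little time for division to produce a doubling.

The antibody stays in the chamber, so I also considered whether it could act on the mesoangioblasts themselves. That would be a real ambiguity with leukocytes, many of which carry JAM-A. Your cells lack the target, however, and matched IgG covers general immunoglobulin and Fc effects. BV11 would need an unrelated cross-reaction strong enough to double migration, which is unlikely.

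The other possibility is that nine hours of antibody strips patches of endothelium and exposes bare filter. BV11 can loosen junctions, but that would be part of the effect you are testing, and there is little reason to expect wholesale detachment from a confluent layer whose matrix adhesion and VE-cadherin are not being targeted. Junctional staining would help describe the mechanism, but the basic interpretation doesn't hinge on it.

I would conclude that targeting endothelial JAM-A with BV11 makes this monolayer about twice as permissive to mesoangioblast crossing, supporting the view that JAM-A normally restrains their passage. The likeliest explanation is weakened junctions. The result would not tell you whether the opening is selective for mesoangioblasts or whether it also occurs in muscle vessels under flow, but attributing it to endothelial JAM-A is sound.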